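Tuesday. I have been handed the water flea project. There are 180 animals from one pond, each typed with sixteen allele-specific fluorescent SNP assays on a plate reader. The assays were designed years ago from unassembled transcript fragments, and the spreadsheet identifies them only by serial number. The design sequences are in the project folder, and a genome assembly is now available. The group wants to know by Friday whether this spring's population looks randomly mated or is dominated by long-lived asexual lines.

This calls for r̄d, the sum of between-locus covariances in distance divided by Σ√(var(j) × var(k)). Before computing it, I need to know how many loci I really have. Several transcript fragments could come from one gene. SNPs that close would travel together through sexual generations, just as overlapping microsatellites do, while the permutations would treat them as free to reassort.

Could that be large enough to matter? Sixteen assays make 120 pairs. If four assays reported the same variation, they would form six redundant pairs and add about 6/120 = 0.05, assuming equal variability. Partial association would add less. That is only arithmetic, but I could mistake such a value for asexuality. Neither clone correction nor my large sample protects me.

My order of work will be as follows.

1. I will align all the design sequences to the assembly and group assays that overlap or lie close together, remembering that different contigs can still be neighbours.
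2. For anything I cannot place, I will cross-tabulate calls and inspect `pair.ia` in poppr after a provisional clone correction. A conspicuous pair would not prove linkage, so dropping a member would count as a sensitivity analysis.
3. I will take one assay per group, favouring clean fluorescence clusters, then few missing calls, then diversity.
4. I will reassign multilocus genotypes and check the accumulation curve before the final clone correction. With only two alleles per SNP, the curve may not level off, in which case I need more markers to tell clones apart.
5. I will run `ia` with 999 permutations on both the complete and the corrected data. The corrected run will be my main result.
6. I will rerun with different representatives. The verdict should hold, and significance that needs neighbouring assays together would indicate redundancy.

If association remains, I still have to consider mixed lineages or recent admixture, and test within lineages if there are enough animals.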